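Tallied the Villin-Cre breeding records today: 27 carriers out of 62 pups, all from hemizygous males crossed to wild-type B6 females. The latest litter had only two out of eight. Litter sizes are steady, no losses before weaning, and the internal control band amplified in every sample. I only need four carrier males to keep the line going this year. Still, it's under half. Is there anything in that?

No, that's ordinary Mendelian variation. You'd expect 31 carriers out of 62, with a standard deviation of about four, so anything from roughly 23 to 39 is unremarkable. Chance alone would put you at least this far from half more than a third of the time. Two or fewer carriers will turn up in about one in seven litters of eight, so the latest one is nothing special either.

Your other observations agree. Steady litter sizes and full survival to weaning give no hint that carriers are dying, and the control band shows that you aren't scoring failed reactions as negatives. There's no reason to regenotype or change the cross.

For planning, a quarter of the pups should be carrier males. Getting four takes 16 pups on average, and 30 pups, or about four litters, gives you a better than 95% chance. You may well have enough among those 27 already. Keep breeding them to wild-type B6 females, set up replacements when the breeders are around six to eight months old, and hold on to a spare male until the new pairs have produced a litter.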